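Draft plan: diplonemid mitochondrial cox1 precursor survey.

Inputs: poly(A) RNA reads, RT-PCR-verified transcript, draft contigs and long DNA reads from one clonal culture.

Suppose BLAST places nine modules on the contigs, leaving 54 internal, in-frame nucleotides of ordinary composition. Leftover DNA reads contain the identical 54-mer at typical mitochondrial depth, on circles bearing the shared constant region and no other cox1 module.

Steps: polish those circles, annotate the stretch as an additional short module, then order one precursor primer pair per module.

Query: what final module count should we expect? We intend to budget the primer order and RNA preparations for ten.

The familiar expectation is nine cox1 modules, as in Diplonema papillatum, but fragmentation varies among diplonemids, and BLAST can easily miss a short piece or one absent from draft contigs. Nine placed modules plus one gap therefore suggests ten. The count would be wrong if the gap were filled by something other than a single module.

RNA editing could supply unencoded sequence and leave the count at nine. However, uridine addition would give a conspicuously T-rich stretch in the cDNA, and substitution editing would create mismatches with the DNA. Ordinary composition and an identical genomic copy argue against both.

The gap could instead hide several tiny modules, raising the count to eleven or more. That would be a serious possibility if the sequence could only be found in pieces. Here all 54 nucleotides occur contiguously in DNA, far too long a match for chance, so assembly from smaller pieces has nothing to explain.

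Could that DNA be a nuclear copy of a spliced transcript, or come from another strain? Typical mitochondrial depth, circularity and the shared constant region make a nuclear copy unlikely, while the clonal culture makes a mixture unlikely. The absence of another cox1 module on those circles also argues against the stretch being an overlooked extension of a neighbour. RT-PCR verification leaves little room for a transcript assembly artefact.

The expected final count is ten modules, with high confidence. Polish the circles, annotate the additional module and budget for ten precursor primer pairs and the corresponding RNA preparations as planned.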